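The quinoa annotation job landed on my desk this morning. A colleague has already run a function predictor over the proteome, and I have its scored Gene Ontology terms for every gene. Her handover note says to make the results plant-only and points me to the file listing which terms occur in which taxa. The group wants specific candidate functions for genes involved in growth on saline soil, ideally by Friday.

A quick purge of forbidden terms and everything below them would look clean while silently losing real plant functions. Curators have placed plant genes in terms that descend from, or regulate, supposedly non-plant processes.

I'll assemble what to keep instead: experimental terms from across green plants, plant-exclusive terms, and all their ancestors, each traceable to its source. The taxon file becomes my review queue. For each conflict I'll read the annotations, keep sound plant biology, and drop what looks like computation labeled as manual curation. Then I'll redo the ancestors.

Quinoa predictions falling outside that set will move up to the nearest allowed term on every path. I'll list these as hypotheses beside the original calls.

My set could still omit functions nobody has annotated. Halotropism matters for this project, so I'll check for it while searching the exclusions, although adding it won't supply training examples. Before Friday I also need to explain each experimental annotation lost and each animal term remaining. I can't claim improved accuracy without testing on held-out experimental records.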